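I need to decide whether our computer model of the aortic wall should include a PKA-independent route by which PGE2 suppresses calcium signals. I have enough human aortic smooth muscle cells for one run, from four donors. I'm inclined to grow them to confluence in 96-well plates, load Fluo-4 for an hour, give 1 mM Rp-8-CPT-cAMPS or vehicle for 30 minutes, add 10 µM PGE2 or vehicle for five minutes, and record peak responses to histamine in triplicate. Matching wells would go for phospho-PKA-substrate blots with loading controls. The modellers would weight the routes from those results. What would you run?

Suppression that survives Rp-8-CPT-cAMPS would enter the model as PKA-independent, yet incompletely inhibited PKA would produce the same result. The inhibitor competes with cAMP, and 10 µM PGE2 probably generates far more cAMP than is needed to suppress the histamine response. Even with 1 mM outside the cells, entry over 30 minutes may be limited, and a small active fraction of PKA could deliver the full effect. I think this is a substantial risk.

The blots would expose outright failure of the inhibitor, but they mostly report abundant substrates across the whole cell. Those bands could fade while PKA near the calcium release machinery still does its job. Agreement among four donors would not help, because all would share the same weakness. Uneven dye loading and effects of the inhibitor on histamine responses worry me less, given your triplicates and inhibitor-only wells.

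The explanations separate better at lower PGE2 concentrations. If cAMP is outcompeting the inhibitor, suppression should disappear at low doses and return at high ones, shifting the curve rightward. An independent route should leave suppression even where the inhibitor is demonstrably effective. That demonstration needs to use the calcium response itself.

I would therefore replace the single dose with a PGE2 series from about 0.1 nM to 10 µM, with and without inhibitor, matching the blots to a low and a high dose. On the same plates, include the PKA-selective activator 6-Bnz-cAMP at a few concentrations, also with and without inhibitor. Give the modellers a provisional second route only if the inhibitor reverses suppression by 6-Bnz-cAMP while sparing comparable, submaximal suppression by PGE2. A rightward shift supports keeping PKA alone, and failure to reverse either agent leaves the question open. The fraction remaining at 10 µM should not become a model weight.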